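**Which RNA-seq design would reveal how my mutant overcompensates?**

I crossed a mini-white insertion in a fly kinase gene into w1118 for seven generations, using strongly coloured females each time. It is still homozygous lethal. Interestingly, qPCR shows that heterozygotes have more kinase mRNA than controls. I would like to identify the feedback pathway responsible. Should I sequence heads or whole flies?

Trusting colour and lethality is customary, but neither identifies your allele. Backcrossing can separate two insertions that are each lethal, and yours may have been the paler one you discarded. A wrong line can show raised target mRNA, so you have not yet established feedback.

Before sequencing, run PCR across the transposon–kinase junction, with the original stock as a positive control. If your line is negative, restart, breed each eye shade separately and genotype them all before choosing. Sequence confirmed carriers and their wild-type siblings, even if the transcript falls by only a quarter.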